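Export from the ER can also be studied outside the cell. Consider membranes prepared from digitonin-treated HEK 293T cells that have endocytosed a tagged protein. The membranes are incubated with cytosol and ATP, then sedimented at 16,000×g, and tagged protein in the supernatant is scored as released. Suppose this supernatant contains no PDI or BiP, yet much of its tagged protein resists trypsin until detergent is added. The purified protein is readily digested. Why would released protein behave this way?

The protected protein is still enclosed by membrane. Small membranes sediment poorly at 16,000×g, and they can accompany the soluble fraction of a release reaction just as they do that of permeabilized cells. They shield their cargo from trypsin until detergent opens them. PDI and BiP give no warning when the membranes lack these markers.

Where the membranes come from is unsettled. They may be transport vesicles, or they may be organelle fragments produced by handling. A faster spin removes either, so the correction does not depend on knowing which.

Set aside a sample of the reaction supernatant and centrifuge the remainder at 100,000×g for 30 minutes at 4°C. Blot equal equivalents of the starting sample, pellet and cleared liquid for the cargo, PDI, BiP, Hsp90 and the membrane protein ERGIC-53. Of the four markers, only Hsp90 should remain in solution.

The original signal is an upper bound on free protein and can consist entirely of enclosed cargo. In a reaction like this one, make the faster spin routine and score release from the cleared liquid alone.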